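Seeing a weak oxidative burst in cattle neutrophils, I might have blamed the animal's immunity. But I read that these short-lived white cells begin programmed death within hours of bleeding, even when refrigerated. The general point is that cells keep changing in the tube, and an assay includes that history.

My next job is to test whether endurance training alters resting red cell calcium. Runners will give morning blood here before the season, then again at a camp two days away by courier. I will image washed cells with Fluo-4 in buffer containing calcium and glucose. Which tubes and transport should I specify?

The courier trip corresponds to the neutrophils' wait, and only my camp samples undergo it. Red cells kept warm in heparin or EDTA can start admitting excess calcium, probably as their energy and membranes fail. I could mistake that rise for a training effect.

The remedy differs, though. Cold won't hold neutrophils for a working day, whereas either cold or citrate-phosphate-dextrose-adenine (CPDA) can hold the red cell signal for about 72 hours. Chelators scarcely affect fresh readings, so keeping cells fuelled and intact appears more useful than preserving plasma calcium or pumping en route.

I'll specify full CPDA tubes at both visits, chilled promptly to 4°C and protected from freezing. Findings vary between labs, so beforehand I'll follow a few runners' blood from fresh to 72 hours, with intermittent shaking, and require drift well below the training effect I hope to detect.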